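A plant biochemist would naturally think one buffer the fairest way to compare enzymes that soften leaves. But their preferred acidities differ so much that a powerful enzyme can seem inert. Uniform conditions penalize whichever candidate is furthest from its best.

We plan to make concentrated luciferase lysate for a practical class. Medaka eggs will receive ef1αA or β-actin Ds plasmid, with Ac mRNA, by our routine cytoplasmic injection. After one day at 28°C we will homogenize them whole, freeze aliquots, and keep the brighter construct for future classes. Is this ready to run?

The plasmids take the enzymes' place, and the cytoplasm takes the buffer's. They will look interchangeable, and the class will get needlessly weak lysate. There is no long pH series to run here, because the better site is already known: ef1αA gives about 3.5 times more activity in yolk, whereas β-actin declines slightly. Revise the plan as follows.

1. Mix the ef1αA plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL.
2. Deliver 2–4 nL into the yolk at the one-cell stage.
3. Inject a quarter more eggs than usual, since about a third will die.
4. Harvest at one day, homogenizing 40 eggs with their yolk per 50 µL of buffer.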